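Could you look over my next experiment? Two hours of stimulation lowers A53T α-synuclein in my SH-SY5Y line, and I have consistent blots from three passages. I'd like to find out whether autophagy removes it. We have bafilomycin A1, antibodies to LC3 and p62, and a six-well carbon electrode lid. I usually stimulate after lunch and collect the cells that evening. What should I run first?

Most people would begin by showing that bafilomycin raises LC3-II in unstimulated cells. That pilot can pass and still mislead you, because stimulation can wipe out most of the rise. Put the electrodes into your very first test.

Give your A53T line vehicle or 40 nM bafilomycin for six hours, with sham or real stimulation during the final two and no washout. Drop the evening collection and lyse all four groups at switch-off. A few hours of recovery could refill the LC3-II pool and make the block look intact.

Probe for α-synuclein, LC3-II and a loading control, with p62 as a less sensitive backup. Check that the drug increases normalized LC3-II in shams. Then divide its increase over vehicle in stimulated wells by its increase in sham wells.

Near one, continued α-synuclein loss weighs against autophagy. Well below one, beyond your variation between passages, that loss cannot exclude it, and I would next examine viability and lysosomal pH. Little has been published on this effect, so let your own wells decide.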